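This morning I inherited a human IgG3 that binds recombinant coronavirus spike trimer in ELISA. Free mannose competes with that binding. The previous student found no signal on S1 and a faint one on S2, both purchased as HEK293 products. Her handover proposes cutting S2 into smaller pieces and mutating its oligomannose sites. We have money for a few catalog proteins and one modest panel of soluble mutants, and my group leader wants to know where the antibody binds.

Before spending anything on S2 pieces, I need to look inside S1. An antibody can be blank on S1 and still bind its N-terminal domain (NTD) as strongly as the trimer, even when both fragments come from HEK293 cells. That pattern is known from few antibodies and remains unexplained, so I cannot predict it here, but one plate will check.

1. I will buy the NTD and receptor-binding domain and titrate them beside S1, S2 and trimer. This matters most, because it determines where the mutant budget goes.
2. I will include two control antibodies per domain where possible, as each vouches only for its own epitope. Ours stays IgG3, since an IgG1 version could bind much less well.
3. I will compare untreated, mock-incubated, PNGase F-digested and denatured, reduced antigen. Loss after digestion with survival after unfolding would point to glycans. Leftover signal could mean incomplete digestion.
4. I will compare ordinary antigen with material from GnTI-deficient cells, confirming that the latter runs smaller. A drop would indicate a need for processed glycans, which mannose competition does not exclude.
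5. In whichever domain binds, I will knock out each N-linked site separately. Choosing only oligomannose sites could miss a complex-type contact. I will divide each mutant's area under the curve by the wild-type area, treating decreases as candidates and increases as possible unshielding, then check glycan classes against site-specific mass spectrometry data.
6. I will reserve money to put the candidates into soluble trimer, alone and combined, and to test a construct without the region. If binding holds, either the domain result was incidental or other sites compensate.

Until the trimer confirms it, I can say only that the antibody binds the isolated domain and probably contacts the candidate glycan. If no fragment binds convincingly, the epitope may span protomers, and I will map in the trimer. None of this establishes neutralization, and virion glycans may differ.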